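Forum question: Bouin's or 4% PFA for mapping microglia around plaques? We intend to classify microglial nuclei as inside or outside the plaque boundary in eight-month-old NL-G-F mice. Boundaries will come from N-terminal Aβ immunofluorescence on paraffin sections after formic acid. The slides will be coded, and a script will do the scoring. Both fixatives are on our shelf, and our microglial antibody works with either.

Best answer: People will warn you about observer bias, but coded slides and a script deal with that. Think instead about your reference line. You're measuring one thing against the border of another, after putting that border through a severe chemical step. If fixation hasn't secured it, the border can change, and every measurement made from it changes too.

Your line is the rim of the Aβ stain. One suggestion is that quickly built mouse plaques aren't fixed firmly enough by PFA to survive formic acid, though that probably isn't the whole story. With a hazy rim, "inside" depends heavily on your threshold. You could report cells infiltrating loose amyloid when the looseness arose on the bench. I can't tell you how many cells would switch category.

Go with Bouin's. NL-G-F plaques look diffuse after PFA and formic acid, despite human plaques coping with similar treatment, and they look solid after Bouin's. It is 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Never let picric acid dry out, as it becomes explosive. Perfuse with saline, immerse at once for a day, and limit retrieval to four minutes in 98% formic acid. Split a few brains between Bouin's and PFA, image both halves identically and run your script on each. Don't credit the microglia with any pattern that changes with the fixative.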